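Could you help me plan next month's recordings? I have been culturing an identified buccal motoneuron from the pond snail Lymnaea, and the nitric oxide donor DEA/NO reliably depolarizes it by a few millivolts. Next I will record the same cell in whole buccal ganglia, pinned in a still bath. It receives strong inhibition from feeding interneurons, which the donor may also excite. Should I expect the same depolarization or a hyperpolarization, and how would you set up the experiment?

Prepare for a third outcome, which is almost no shift. Buccal ganglia contain neurons that make nitric oxide (NO), and it can reach your cell without any synaptic connection. If they release it continuously, the response may be near its ceiling before you add anything. Both of your predictions leave out this background supply. You may well see more synaptic events, but those alone do not tell you where the baseline will go.

Build the experiment around ganglia whose own NO production has been suppressed.

1. Locate the NO-producing cells relative to your motoneuron, and confirm that your dissection retains them.
2. Prepare cultured cells, vehicle-treated ganglia, and ganglia held for one to two hours in 1 mM L-NAME with 100 µM 7-nitroindazole. Match solvent and waiting time between the ganglion groups.
3. Use one DEA/NO dose throughout. It supplies NO even when the synthase is blocked.
4. Measure the interspike potential at 30 seconds and 3 minutes, and subtract the value just before dosing.
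5. Estimate the difference in response between the two ganglion groups. If inhibition brings back something like the culture depolarization, endogenous NO was probably occluding it. If recovery is partial, extend the incubation until it stops improving.
6. See whether inhibited cells rest at a more negative potential, and whether an NO scavenger also lowers the baseline.

Should the response stay flat, check that the drugs reached and fully inhibited the enzyme. Then consider your interneurons, or an effect of culturing. Don't try to exclude the interneurons with cadmium or low calcium, because either can also disturb NO synthesis and the calcium-activated potassium channels that NO inhibits.

My expectation rests on limited recordings from a single snail cell type, with saturation inferred indirectly. Your inhibitor comparison will show whether it holds for this neuron.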